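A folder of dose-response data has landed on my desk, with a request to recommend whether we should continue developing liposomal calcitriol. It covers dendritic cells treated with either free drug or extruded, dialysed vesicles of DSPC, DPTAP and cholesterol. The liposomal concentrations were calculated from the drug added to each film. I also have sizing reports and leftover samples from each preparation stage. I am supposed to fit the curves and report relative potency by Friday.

Any potency ratio depends on the dose axis, and I cannot trust this one yet. DSPC and cholesterol vesicles typically finish with about 2% of their calcitriol, whatever their charge or sizing results. An equally potent formulation would thus look about fiftyfold weaker than free drug.

Before fitting, I will measure calcitriol and lipid by reversed-phase chromatography in the pre-extrusion and post-dialysis samples. The volume-corrected ratio of final to initial concentration gives each recovery, and the lipid will reveal any lost vesicles. I will then recalculate each dose as measured stock concentration × volume added / well volume.

Dividing everything by fifty would be too crude, because that estimate is thinly supported and poorly loaded batches can vary by as much as their mean. Storage may also have changed the leftovers, so my refit will be provisional.

If low content explains weak activity, I will recommend replacing DSPC with DOPC, expecting about 60% retention. We should compare a freshly assayed batch with free calcitriol and lipid-matched empty vesicles before deciding the project's future.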